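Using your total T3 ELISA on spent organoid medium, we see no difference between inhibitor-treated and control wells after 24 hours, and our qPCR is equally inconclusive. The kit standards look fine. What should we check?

First check whether your control organoids consume measurable T3 in 24 hours. If they remove very little, an inhibitor has no room to show an effect. Compare freshly dosed medium, medium incubated without organoids, and spent control medium on one plate.

If all three read near the intended dose, use more organoids or less medium and sample at 24, 48 and 72 hours without refeeding, aiming for about 50 to 80% depletion in controls. If both incubated samples fall equally, suspect adsorption and try low-binding plastic. If T3 is exhausted only with organoids, sample earlier.

If fresh medium reads incorrectly, check range and matrix effects, since good standards don't validate culture medium. Prepare standards in T3-free medium, dilute samples into the middle of the curve, and look for 80 to 120% spike recovery. Check your supplement too, as standard B-27 contains T3. If recovery is good but the dose reads low, replace the T3 stock.

If controls clear T3 well, test fresh inhibitor alongside iopanoic acid as a positive control, pretreating for 24 hours. The fallback is LC-MS/MS for 3,3'-T2 and its product 3'-T1, since metabolite formation is easier to detect than a small T3 loss. Measure both, because deiodinase inhibition also slows T2 removal.

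For qPCR, confirm that T3 alone induces HR or KLF9, then choose a dose near half-maximal, because saturation hides inhibitor effects. Expression changes can remain inconsistent at 72 hours, and over two to three weeks even the MCT8 inhibitor silychristin can raise these transcripts above T3 alone, so judge inhibition by reduced T3 depletion.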